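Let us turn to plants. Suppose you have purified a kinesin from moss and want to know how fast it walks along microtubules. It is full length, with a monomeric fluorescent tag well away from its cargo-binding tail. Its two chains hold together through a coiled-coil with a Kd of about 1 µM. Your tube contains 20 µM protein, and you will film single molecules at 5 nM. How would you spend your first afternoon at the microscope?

The runs you count depend on how many dimers exist at that moment, and dilution does not separate them instantly. Equilibrium predicts 1% here, but you start near 85%. Kd cannot tell you how fast that falls, and autoinhibition may leave an active minority. So prepare your chamber, dilute straight from the concentrated tube, and load immediately, every time. This works for myosin X without cargo or zippers. Your kinesin is untested and might separate too quickly, so count runs against time in unbleached fields before deciding to engineer it.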